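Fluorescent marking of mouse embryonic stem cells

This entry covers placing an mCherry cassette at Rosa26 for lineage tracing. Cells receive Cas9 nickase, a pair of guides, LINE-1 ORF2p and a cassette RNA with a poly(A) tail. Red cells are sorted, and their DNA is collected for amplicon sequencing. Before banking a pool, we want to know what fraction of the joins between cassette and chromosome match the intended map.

The usual first choice is a prime editing length of about 13 nt for the primer binding site (PBS). Here that can leave half the first-strand junction reads faulty while the opposite junction is over 95% clean. ORF2p is drawn to poly(A) and extends mispaired DNA, so it seems to start on the tail.

1. Make both PBSs about 30 nt. This matters most, because first-strand accuracy can reach roughly 80% with little change in efficiency. At 50 nt, efficiency can fall.
2. Sequence each junction in independent experiments, since faulty insertions still glow. Report indel-free reads divided by all quality-passing reads.
3. Allow for gains of tens of bases and losses of 80 bp in gel slices and analysis windows, or you will discard errors.
4. Align common faulty alleles to the whole RNA. Sequence from between the first-strand PBS and the tail argues for lengthening that PBS. Tally deletions separately, and try other guides if they persist.
5. Recheck both junctions and insertion rate after redesign, and verify the cassette with long reads. The length guidance rests on limited human cell evidence and may not transfer to mouse cells.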